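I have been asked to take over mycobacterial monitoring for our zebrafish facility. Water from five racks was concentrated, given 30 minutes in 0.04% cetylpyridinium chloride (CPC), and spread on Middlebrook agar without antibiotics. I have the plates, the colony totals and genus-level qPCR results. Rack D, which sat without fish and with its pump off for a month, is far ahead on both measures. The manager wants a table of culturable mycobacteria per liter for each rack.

Before I type that table, do I know what grew? CPC kills only a proportion of ordinary bacteria, and this agar does little to restrain the survivors. A month of still water could have produced so many that rack D's colonies are over nine-tenths something else, while a clean rack's are mostly mycobacteria. That could reverse the order.

I am tempted to lean on the qPCR, but standing water can favor mycobacteria and their competitors together. Both readings could be high whatever is on the plates. Heterotrophic plate counts would warn me better. Thousands per milliliter would worry me, although that guide comes from tap water and is unvalidated, so I must check it against our own isolates.

Identification matters most, so I will start there.

1. I will pick at least 10% of each sample's colonies at random, and more if mycobacteria prove rare. Zero in n picks still permits a share near 3/n.
2. I will run MALDI-TOF with bead-beating extraction, a mycobacterial library and a known mycobacterium as the control.
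3. I will log mycobacteria, other organisms, unknowns and failed subcultures separately. Unknowns get an acid-fast stain or sequencing.
4. I will calculate adjusted CFU/L as presumptive CFU/L × (mycobacterial isolates ÷ isolates analyzed), never lending one sample's fraction to another.
5. I will resample outlets before and after flushing, adding heterotrophic counts. Disinfectant residual is relevant only for the incoming mains supply here.
6. For doubtful samples, I will plate several volumes, aiming for 1–300 colonies, alongside an antibiotic-containing medium whose recovery I have checked.

The manager will get both counts, the number analyzed and the qPCR values, with any earlier ranking marked provisional. If D's count collapses while its qPCR stays high, I will flag its culture as compromised. I cannot call it clean, since overgrowth and CPC can hide live mycobacteria, while qPCR includes dead ones.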